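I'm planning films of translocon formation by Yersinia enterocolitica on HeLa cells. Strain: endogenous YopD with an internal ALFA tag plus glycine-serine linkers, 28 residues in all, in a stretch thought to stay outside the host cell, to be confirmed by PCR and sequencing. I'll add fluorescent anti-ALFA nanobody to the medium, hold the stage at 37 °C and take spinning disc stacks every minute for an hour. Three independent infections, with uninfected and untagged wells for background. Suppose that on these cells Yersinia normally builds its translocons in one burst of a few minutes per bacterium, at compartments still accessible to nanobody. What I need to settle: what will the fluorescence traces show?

The first consideration is whether the insertion disturbs YopD, which must bind its chaperone, pass through the needle and assemble with YopB. Sequencing cannot establish those functions. However, a short, flexibly linked tag in an extracellular stretch is likely to be tolerated, and endogenous expression preserves dosage. Changing the basic trace would require a substantial assembly defect, rather than a modest loss of efficiency. Comparing effector translocation or cell rounding with the parent strain, with and without nanobody, would check this directly.

The second consideration is labelling speed. Assuming tens of nanomolar nanobody and a typical association rate, binding takes roughly one to several minutes. This will delay and broaden the rise, but turning a short burst into an hour-long ramp would require much more dilute nanobody or poor access, and these compartments are accessible. Binding is also very tight, so the signal reports accumulated YopD and will not fall simply because assembly stops.

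The traces should therefore show a flat baseline, followed by a rise over several minutes to a peak or plateau, once per translocon-forming bacterium. The signal will appear as spots or patches around the bacterium, with untagged wells remaining near background. Onsets will be staggered as bacteria reach and engage cells, so the field average will climb more gradually than individual traces. Signals should then persist, with some fading over tens of minutes as compartments are processed and dye bleaches. Aligning traces by onset will reveal the single burst, with the rise time giving an upper estimate of its duration.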